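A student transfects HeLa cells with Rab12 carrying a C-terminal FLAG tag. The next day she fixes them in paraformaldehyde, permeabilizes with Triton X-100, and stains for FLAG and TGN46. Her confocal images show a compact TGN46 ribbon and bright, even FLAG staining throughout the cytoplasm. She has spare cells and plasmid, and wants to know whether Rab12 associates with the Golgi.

**1. Do these images rule out Golgi association?**

No. Rabs cycle between membranes and cytosol, and overexpressed Rab12 has a soluble pool large enough to hide its Golgi pool. Paraformaldehyde crosslinks both in place, so Triton added afterward cannot clear the haze. Moving the tag will not clear it either, although an N-terminal tag is safer because Rabs are prenylated at the C-terminus.

**2. What should she do before recloning?**

She should wash out the cytosol before fixing. Dilute digitonin opens the cholesterol-rich plasma membrane while largely sparing internal membranes. About a day after transfection, she should take these steps, pipetting gently.

1. Chill a buffer of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, along with a 5× version.
2. Wash the live cells twice with 1× buffer.
3. Add 40 µg/mL digitonin in 1× buffer for 5 minutes on ice.
4. Wash with 1×, incubate in 5× for 5 minutes, and wash with 1× again.
5. Fix in 4% paraformaldehyde for 15 minutes and rinse with PBS.
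6. Block for 30 minutes in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, then stain for FLAG and TGN46.

**3. How can she tell whether to trust the result?**

The evidence is qualitative and results differ between labs, so she should run unextracted, untransfected and soluble GFP coverslips alongside. GFP should leave the cytoplasm, TGN46 should keep its shape, and only transfected cells should show FLAG. Lingering GFP calls for more digitonin or time, while detached cells or deformed organelles call for less. If Rab12 vanishes, she should replace the 5× incubation with 1×. Golgi staining then identifies an extraction-resistant pool, without proving normal prenylation or excluding other locations.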